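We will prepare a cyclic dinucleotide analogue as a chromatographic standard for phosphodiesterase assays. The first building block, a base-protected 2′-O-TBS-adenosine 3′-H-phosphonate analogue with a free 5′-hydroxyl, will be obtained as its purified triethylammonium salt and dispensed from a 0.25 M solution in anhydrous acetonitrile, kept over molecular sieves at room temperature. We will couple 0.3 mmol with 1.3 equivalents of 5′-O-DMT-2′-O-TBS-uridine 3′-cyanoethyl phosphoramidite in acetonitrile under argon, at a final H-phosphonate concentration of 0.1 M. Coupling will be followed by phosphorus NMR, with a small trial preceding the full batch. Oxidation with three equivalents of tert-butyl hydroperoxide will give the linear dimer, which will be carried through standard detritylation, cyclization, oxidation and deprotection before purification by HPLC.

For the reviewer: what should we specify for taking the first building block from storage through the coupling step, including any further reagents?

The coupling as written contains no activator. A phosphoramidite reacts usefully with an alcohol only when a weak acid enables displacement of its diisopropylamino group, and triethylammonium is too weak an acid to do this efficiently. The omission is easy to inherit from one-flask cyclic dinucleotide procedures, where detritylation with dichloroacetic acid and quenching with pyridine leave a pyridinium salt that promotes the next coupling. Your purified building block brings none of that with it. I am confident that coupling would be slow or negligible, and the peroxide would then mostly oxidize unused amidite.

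Does the salt need anything besides an activator? It would if it dissolved poorly in acetonitrile, because an activator can do little for material that remains solid. Here, though, it is dispensed as a 0.25 M solution in that very solvent and diluted to 0.1 M for coupling. Solubility is already taken care of, and the 5′ hydroxyl is free, so there is no reason for an acid treatment or a change of salt.

Please specify transferring 1.2 mL of the stock, containing 0.3 mmol, to a dry flask under argon, leaving the sieve dust behind. Add dry pyridinium trifluoroacetate, 0.78 mmol or about 150 mg, followed by 0.39 mmol of amidite in enough anhydrous acetonitrile to give 3.0 mL overall. Stir at room temperature and let the planned trial set the time, looking for the phosphite triester near 140 ppm with the H-phosphonate signal retained. Once coupling is complete, add 0.9 mmol of tert-butyl hydroperoxide and continue as planned.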